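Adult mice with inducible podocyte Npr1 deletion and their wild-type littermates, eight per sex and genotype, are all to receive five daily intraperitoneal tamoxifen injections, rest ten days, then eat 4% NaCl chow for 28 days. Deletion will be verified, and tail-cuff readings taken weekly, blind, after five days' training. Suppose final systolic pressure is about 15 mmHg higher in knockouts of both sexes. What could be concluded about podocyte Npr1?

Your design borrows from methods that work best under particular conditions, so it is worth checking that these mice meet them. Tamoxifen induction assumes that the drug is a brief trigger with little lasting effect on the trait being measured. That deserves thought here, because tamoxifen acts on oestrogen receptors, which influence vascular tone and sodium handling, potentially differently in each sex. However, both genotypes receive the same course, and the final reading comes 38 days after the last injection, when little active drug should remain. Any lingering shift would be shared by the controls. To create your result, tamoxifen would have to raise pressure by about 15 mmHg selectively in knockouts, weeks later and in both sexes, which is unlikely.

Tail-cuff measurement was established in restrained, warmed rodents, and relies on adequate tail blood flow and comparable stress between groups. Your mice are trained, and a deletion confined to podocytes gives little reason to expect altered tail vessels or restraint responses. The method can struggle with differences of a few mmHg, but 15 mmHg is within its reach with sixteen animals per genotype.

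The remaining question is what the salt contributes. Because every mouse eats 4% NaCl, the final comparison alone cannot separate increased salt sensitivity from a pressure difference that would also appear on ordinary chow. This limits the wording of the conclusion without undermining the genotype effect. Readings taken before the diet starts would help, and a normal-salt arm would settle it.

With deletion verified, you could reasonably conclude that podocyte Npr1 helps restrain systolic pressure in adult mice on a high-salt diet, in both males and females. Adult induction argues against a developmental defect. The result would not establish whether the effect works through filtration, sodium retention or glomerular injury, but the effect of losing the receptor would stand.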